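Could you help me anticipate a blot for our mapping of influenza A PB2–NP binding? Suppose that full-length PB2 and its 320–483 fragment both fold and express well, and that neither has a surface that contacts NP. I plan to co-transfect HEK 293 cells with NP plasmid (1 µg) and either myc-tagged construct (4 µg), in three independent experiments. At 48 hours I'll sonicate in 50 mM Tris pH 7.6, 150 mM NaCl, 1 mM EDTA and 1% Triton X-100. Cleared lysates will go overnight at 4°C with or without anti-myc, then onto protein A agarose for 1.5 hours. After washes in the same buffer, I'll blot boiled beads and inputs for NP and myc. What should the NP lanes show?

Co-immunoprecipitation recovers everything attached to the bait, whether it touches the bait directly or is held through another molecule. That matters with NP, which binds single-stranded RNA tightly and with little sequence preference. Expressed without a viral genome, it oligomerizes on cellular RNA, so one captured RNA can bring down many NP molecules.

Both baits have a route to that RNA. Residues 320–483 correspond essentially to the cap-binding domain of PB2, which recognizes the caps of host mRNAs. Full-length PB2 has that domain plus other RNA-binding surfaces. Cap binding by the isolated domain is weak, so the fragment is less certain to hold RNA through the washes, although a high density of bait on the beads favours rebinding.

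Nothing in your protocol reliably removes such a bridge. There is no nuclease step, sonication leaves RNA pieces long enough to carry both proteins, and 150 mM NaCl with Triton is gentle on protein–RNA complexes. The no-antibody control only measures sticking to the beads, so it will look clean even when RNA is responsible, and three repeats will reproduce the same effect.

To distinguish bridging from contact, split each lysate and treat half with RNase A, which works in your EDTA buffer, before adding antibody. Confirm that the RNA is digested and that NP remains soluble, and include cells expressing NP alone with anti-myc.

As written, expect NP in all inputs and little or none in the no-antibody lanes, but a likely NP band in the anti-myc precipitate with full-length PB2, and quite possibly a weaker one with the fragment, despite neither contacting NP. Those bands should fall towards background after RNase while myc recovery stays the same.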